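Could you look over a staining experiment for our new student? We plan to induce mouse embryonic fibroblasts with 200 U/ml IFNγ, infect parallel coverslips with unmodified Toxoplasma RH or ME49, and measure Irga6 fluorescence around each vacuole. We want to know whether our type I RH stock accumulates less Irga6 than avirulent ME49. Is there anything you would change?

Your design suits the question. Induction strength becomes a problem when avirulent CTG carries transgenic type I ROP18, whose effect on Irga6 in fibroblasts shows only below about 3 U/ml. You are using RH itself, and native virulent strains inhibit loading robustly above 100 U/ml.

Stain both infections together, image them with identical settings, and measure about 40 vacuoles from each. Report the positive fraction too, though it may move little even when intensity falls substantially. Go ahead at 200 U/ml.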